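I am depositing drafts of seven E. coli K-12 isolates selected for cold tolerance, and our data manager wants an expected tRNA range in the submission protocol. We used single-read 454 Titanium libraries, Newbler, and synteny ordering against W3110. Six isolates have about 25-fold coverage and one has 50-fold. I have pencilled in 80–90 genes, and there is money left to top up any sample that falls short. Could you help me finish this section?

Replace 80–90 with a target of about 46 and a tentative range of 39–53 for the ordered sequence. Your reads are too short to bridge repetitive tRNA arrays or rRNA operons. The arrays generally drop out in full, without leaving even one copy, and most operon tRNAs are also lost. Together they account for nearly half the genes.

The range is only a starting point, so centre it on your trusted drafts' median. Align any outlier to W3110 before spending anything. Topping up will not recover these loci, and the 50-fold isolate should get the same target.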